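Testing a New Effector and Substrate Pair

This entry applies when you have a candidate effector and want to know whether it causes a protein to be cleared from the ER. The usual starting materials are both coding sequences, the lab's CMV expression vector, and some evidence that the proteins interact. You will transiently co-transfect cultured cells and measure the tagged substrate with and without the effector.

1. Order the substrate under a moderate promoter, such as SFFV U3, and check expression in your line. CMV suits the effector, but can leave a substrate bound yet stable, probably by overloading endogenous degradation factors.

2. Fix the substrate dose first, because extra effector cannot relieve that overload. Start with 50 to 500 ng per six-well-plate well, keep total DNA equal, and select the lowest dependable signal.

3. Titrate the effector next. Too much can obscure selectivity.

4. Divide the substrate's with-effector/without-effector ratio by that of an unrelated protein sharing its tag and vector. This gives the fraction remaining, corrected for general expression changes.

5. Reduce substrate expression until that fraction stops decreasing, since a decrease reveals masked degradation. Run a known sensitive substrate so that negative results are interpretable.

6. Perform a chase, because neither binding nor surface abundance establishes turnover.

The promoter advice rests on qualitative observations in a single HeLa system, and the doses are suggestions. Existing CMV constructs that pass step 5 need no rebuilding.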